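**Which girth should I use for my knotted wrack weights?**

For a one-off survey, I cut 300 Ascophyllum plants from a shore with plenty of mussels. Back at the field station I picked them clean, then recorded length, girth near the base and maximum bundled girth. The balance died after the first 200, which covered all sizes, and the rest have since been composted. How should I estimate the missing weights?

Use length times maximum girth squared, which is normally the most precise predictor. Fit ln(weight) = a + b ln(length × maximum girth²) to your weighed plants and inspect the residuals. Then exponentiate the predictions for the others and multiply by exp(s²/2), where s² is the residual variance.

Girth 2–3 cm above the holdfast earns its place when tagged plants are revisited on the shore, where mussels pad the bundle and untangling damages them. You cleaned yours before measuring, and none had to survive for another visit, so neither concern applies.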